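# Identifying Tannerella species in ancient dental calculus

When you map ancient calculus reads to *Tannerella forsythia*, it is natural to treat good coverage and DNA damage as evidence of an ancient strain. However, other Tannerella species map to that reference too. Misidentification of *T. serpentiformis* relatives is known from one human sample and a few howler monkey samples.

Human calculus across continents also contains a closer relative, *Candidatus* Tannerella abscondita. It separates from *T. forsythia* at 95% average nucleotide identity (ANI) and forms its own clade. Its assembled genomes lack the virulence genes prtH and forsylisin, which occur in both ancient and modern *T. forsythia*. Whether it is less virulent isn't established.

The supposed ancient, virulence-poor *T. forsythia* lineage may be this species, although the evidence is an anecdotal overlap in samples. Mapping to one reference likely makes differences between two species look like one species gaining genes over time.

Establish species identity before interpreting SNPs or missing genes.

1. Start with de novo assembly. Cluster your metagenome-assembled genomes (MAGs) with references from across the genus at 95% ANI, and build a phylogeny. The assignment is working when clusters match clades and do not track completeness or contamination. Distrust clusters consisting of one poor genome. Recovering one species does not exclude another from the sample.

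2. Check each sample, including any too shallow to assemble. Map it to *T. forsythia* alone, then competitively with *Ca.* T. abscondita and *T. serpentiformis*-group genomes added. Compare where the reads go and their mismatch rates, excluding damage.

3. If a substantial share moves to a relative and mismatches fall, choose references from a collection that includes oral MAGs. Map competitively against every species cluster, flag mixtures, and build a separate SNP alignment for each species. How well this corrects misassignment isn't established.

4. Check apparently missing genes by mapping short reads to them, remembering that hits can come from a co-occurring species. Assembly may miss repetitive genes and KLIKK proteases, including forsylisin. Loss of AT-rich ancient DNA affects both assembly and mapping, so check GC content too.

Single-reference mapping remains appropriate for well-described pathogens that are distinct from commensals and contaminants, such as *Yersinia pestis*. How far the problem extends to other oral genera isn't established, so check those as well. Several need a 93–95% ANI cutoff to avoid splitting one species.

If nearly all of a sample's reads stay with *T. forsythia* and show few mismatches, keep that reference for it. If many move, or your MAGs cluster elsewhere, separate the species before making any claim about evolution.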